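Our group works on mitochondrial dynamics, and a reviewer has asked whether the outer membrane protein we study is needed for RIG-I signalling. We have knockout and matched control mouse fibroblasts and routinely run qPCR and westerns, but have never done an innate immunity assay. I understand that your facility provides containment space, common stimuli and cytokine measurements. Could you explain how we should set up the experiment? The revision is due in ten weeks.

I would stimulate both lines with Sendai virus and a defined RIG-I ligand, then use your usual qPCR and westerns, with IFNβ and IL-6 ELISAs through the facility.

1. In weeks 1 and 2, arrange biosafety approval and training, test for mycoplasma, and start making a rescue line, since fibroblast lines often differ regardless of genotype.
2. In week 3, pilot on control cells in 12-well plates. Try Sendai Cantell at 10, 50 and 150 HA units/ml, and transfected 5′-triphosphate hairpin RNA at 10 to 500 ng/ml. Choose doses below saturation. Wild-type Sendai may hide a partial interferon defect, so add a strain lacking the C or V interferon antagonist if available.
3. In weeks 4 to 6, run three independent comparisons at 0, 4, 8 and 24 hours, including mock and transfection reagent controls. Measure Ifnb1, Ifit1 and Sendai RNA, blot for phosphorylated and total TBK1 and IRF3, plus RIG-I and MAVS, and freeze supernatants for ELISA. Add Nfkbia for NF-κB and non-α4 Ifna for IRF7, since these branches can fail while IRF3 looks normal.
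4. In weeks 7 and 8, test the rescue and check specificity with transfected DNA or DMXAA, which signal through STING. That leaves two weeks for repeats and writing.

A defect that reverses on rescue supports a contribution, even if interferon is normal with wild-type Sendai. If responses match across stimuli and branches, MAVS knockdown shows the reviewer that you could have detected a major defect. Check membrane potential with TMRE too, because depolarisation itself impairs MAVS signalling.

Should approval drag, start with the synthetic RNA, which needs only ordinary tissue culture.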